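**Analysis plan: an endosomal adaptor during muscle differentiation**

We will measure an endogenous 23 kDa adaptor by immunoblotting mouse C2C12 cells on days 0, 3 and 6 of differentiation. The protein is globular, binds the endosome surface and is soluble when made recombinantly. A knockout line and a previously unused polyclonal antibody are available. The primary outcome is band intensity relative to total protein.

The first blot will determine sample treatment, because routine boiling can abolish the signal of even small, soluble membrane-associated proteins, and normalisation would not reveal this. How often it happens is unknown.

Wild-type and knockout lysates, prepared cold with protease inhibitors, will be divided in reducing Laemmli buffer. Equal unheated (room temperature, 10–15 minutes) and heated (95 °C, 5 minutes) portions will share one gel. We will use the treatment giving the stronger band absent from the knockout, retaining heating if they match. No blank will be attributed to low expression or antibody failure before this comparison.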